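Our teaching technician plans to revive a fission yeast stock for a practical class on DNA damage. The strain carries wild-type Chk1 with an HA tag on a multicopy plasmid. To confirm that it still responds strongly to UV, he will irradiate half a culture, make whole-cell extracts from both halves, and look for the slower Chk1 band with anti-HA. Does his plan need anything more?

The plan is sound as written. Immunoprecipitating and probing for phospho-S345 becomes necessary when someone wants to call a nonshifting Chk1 mutant negative, since multicopy mutants can be phosphorylated without showing it in crude extract. His stock makes the wild-type protein, and its strong UV response is visible directly, even from a multicopy plasmid. He should load equal amounts of the two extracts in neighboring lanes, probe for HA, and release the strain to the class once he sees a clear induced shift.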